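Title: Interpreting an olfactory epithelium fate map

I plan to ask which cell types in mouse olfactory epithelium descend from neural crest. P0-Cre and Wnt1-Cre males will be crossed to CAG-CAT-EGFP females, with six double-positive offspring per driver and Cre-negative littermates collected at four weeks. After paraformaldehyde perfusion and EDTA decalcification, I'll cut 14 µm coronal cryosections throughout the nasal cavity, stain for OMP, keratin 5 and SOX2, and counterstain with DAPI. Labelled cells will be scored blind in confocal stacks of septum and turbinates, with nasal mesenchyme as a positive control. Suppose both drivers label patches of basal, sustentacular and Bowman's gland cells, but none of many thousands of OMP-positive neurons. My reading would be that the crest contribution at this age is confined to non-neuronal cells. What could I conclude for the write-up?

Your reading rests on unlabelled neurons, so what matters is whether a crest-derived neuron would have been green. Sampling is unlikely to be limiting with thousands of cells across the cavity. Fixation and decalcification can dim EGFP, but labelled neighbours in the same sections argue against general signal loss, and Cre-negative littermates cover autofluorescence and reporter leak.

The reporter itself is less secure. A fate map needs the recombined transgene to stay active in every descendant, whatever it becomes. CAG-CAT-EGFP is a randomly integrated transgene, and CAG expression varies with insertion site and cell type. Olfactory neurons reorganise their chromatin extensively as they mature, so they could carry the recombined allele while making little EGFP, although labs' results differ on whether this reporter misses them. Nasal mesenchyme cannot test this, and agreement between drivers doesn't help because both use the same reporter.

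The pattern adds to that concern, since basal cells can generate neurons as well as sustentacular and gland cells. Keratin 5-positive horizontal basal cells are mostly dormant in uninjured tissue, so patches without neurons are possible at four weeks. However, a reporter that switches off during neuronal differentiation would give exactly the same picture. Separately, the positive cells record past Cre expression, and neither driver is perfectly crest-specific. Their agreement supports crest origin without proving it.

I'm fairly sure the risk of a false negative is too large to write that the contribution is confined to non-neuronal cells, although I can't say this reporter actually is silent. I'd add one control: recombine the same reporter line with a germline Cre and examine OMP-positive cells at four weeks with identical processing. If nearly all are green, your reading is reasonable for the lineages these drivers mark. If they are dark or patchy, this reporter cannot settle the question. Until then, write that both drivers labelled basal, sustentacular and gland cells, consistent with crest origin, while a neuronal contribution remains unresolved.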